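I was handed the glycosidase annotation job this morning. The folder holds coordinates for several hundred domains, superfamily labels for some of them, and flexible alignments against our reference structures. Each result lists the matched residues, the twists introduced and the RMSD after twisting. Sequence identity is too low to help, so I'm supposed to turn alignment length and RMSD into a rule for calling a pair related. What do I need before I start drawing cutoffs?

I need a different RMSD. Even unrelated domains share short stretches of similar structure, so twisting will have made their fits look good too. The twist penalty won't prevent that. What I want to know is whether those stretches have the same overall arrangement.

I'll keep the residue matches, drop the fragment transformations and pull the Cα positions from the original files. Then I'll superpose each pair once, rigidly, with outlier rejection off, and set my cutoffs using that RMSD and length. Relatives with big hinge motions could score badly, so I'll inspect those myself.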